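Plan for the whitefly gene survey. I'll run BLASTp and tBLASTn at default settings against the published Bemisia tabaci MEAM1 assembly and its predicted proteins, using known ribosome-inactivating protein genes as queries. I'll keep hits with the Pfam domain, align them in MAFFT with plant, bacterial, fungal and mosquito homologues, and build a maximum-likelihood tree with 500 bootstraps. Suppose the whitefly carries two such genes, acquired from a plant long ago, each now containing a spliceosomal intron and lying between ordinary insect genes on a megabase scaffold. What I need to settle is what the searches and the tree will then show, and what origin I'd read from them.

My first question is whether the whitefly sequences differ from the queries enough to escape detection. Ribosome-inactivating proteins diverge considerably, but a domain of roughly 250 residues should remain detectable with a varied query set that includes plant proteins. An intron may split a tBLASTn match into two pieces, while BLASTp sees the spliced product. Each search therefore covers a weakness of the other, since tBLASTn can also find genes that the annotation missed.

Next I wonder whether the hits would really be whitefly DNA. These insects carry bacterial symbionts and feed on plants, so foreign sequence could enter the assembly. But bacterial genes lack spliceosomal introns, and these two sit between insect genes on a megabase scaffold. Contamination by either source would require misassembly into that setting, and bacterial DNA would explain neither the introns nor a plant affinity. I can set that aside.

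The comparison in the tree is less even, because these genes have spent a long time evolving in an insect while their relatives stayed in plants. That rate difference won't cancel, and long branches could be drawn towards the mosquito or other divergent sequences. It would have to overwhelm the inherited plant signal to change my reading, though. With maximum likelihood and broad plant sampling, I think weaker support and an uncertain closest plant relative are much likelier than a well-supported false origin.

I expect the searches to recover both genes, with the Pfam domain and best non-whitefly matches to plant proteins, probably at modest identity. The two should group within or beside a plant clade, apart from the mosquito homologues, and as sisters if they duplicated after one transfer. I would read that as horizontal acquisition from a plant, independent of the mosquito genes, with the introns and flanking genes supporting real integration. I would not expect to identify the donor species.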